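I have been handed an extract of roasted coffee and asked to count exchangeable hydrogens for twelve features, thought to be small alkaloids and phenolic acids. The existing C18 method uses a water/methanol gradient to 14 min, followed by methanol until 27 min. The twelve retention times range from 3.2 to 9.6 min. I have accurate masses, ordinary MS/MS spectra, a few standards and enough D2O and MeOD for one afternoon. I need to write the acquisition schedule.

My first and most important step is to place each target on the solvent programme. The last elutes at 9.6 min, more than four minutes before the gradient finishes. Long-tailed surfactants with polar heads that normally emerge in the methanol hold can come many minutes earlier in deuterated eluents, and they would need windows reaching back into the gradient. I have only small polar compounds eluting on the ramp, so I can reuse the normal times.

I will begin with about ±0.4 min around each feature. Wider windows would spend scans unnecessarily and make the phenolic acid isomers harder to pair.

Next I will work out the precursors. For each candidate, n is the number of hydrogens on O, N or S in the neutral molecule. Compared with the ordinary ions, [M+D]⁺ is heavier by (n+1) × 1.00628 and [M−D]⁻ by (n−1) × 1.00628. A candidate with three such hydrogens thus gains 4.02512 in positive mode or 2.01256 in negative mode. I will isolate about 1 m/z and check apparent single shifts carefully, as a carbon-13 peak sits only 0.0029 Da lower.

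Those masses go on an inclusion list. I should expect roughly half the usual signal, so automatic selection might overlook them, and the weakest negative ions could vanish altogether.

Before injecting the coffee, I will run the standards in both eluents and plot deuterated against normal retention. Small offsets depend on the column and gradient, and the plot will show whether my windows need a slight adjustment.

Then I will pair the peaks near their original times, requiring the right accurate mass, corresponding fragments and consistent behaviour of any homologues. Extra deuterium in a fragment may come from the collision cell, so I will take the count from the precursor. The ordinary schedule is all this job needs.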